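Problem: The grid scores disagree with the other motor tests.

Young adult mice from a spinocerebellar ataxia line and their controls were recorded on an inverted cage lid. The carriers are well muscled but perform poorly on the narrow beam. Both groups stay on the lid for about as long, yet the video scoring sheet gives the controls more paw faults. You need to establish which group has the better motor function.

Likely cause: The sheet counts hanging by the forelimbs as a fault. Healthy mice do this while climbing, sometimes many times as often as ataxic mice, which tend to cling with their hindpaws and halt. Either behaviour can produce a long hang.

Fix: Rescore the recordings blind. Remove from the fault total all events in which the hindpaws come away and the mouse carries on holding with its forepaws. List them separately, with higher counts provisionally meaning better function. Retain obvious missed grasps and grip loss causing an immediate fall as faults. Record forelimb releases without judging their direction.

Add the number and summed duration of halts as signs of impairment. Settle their minimum length on coded clips, starting near 1 s, since many last under 3 s. Divide by hanging time when durations differ.

Check: This reading is not widely validated. Within each genotype, use Spearman correlation to see whether more releases accompany fewer beam missteps. If they accompany more missteps or early falls, or the mice become markedly weak, they may be true failures.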